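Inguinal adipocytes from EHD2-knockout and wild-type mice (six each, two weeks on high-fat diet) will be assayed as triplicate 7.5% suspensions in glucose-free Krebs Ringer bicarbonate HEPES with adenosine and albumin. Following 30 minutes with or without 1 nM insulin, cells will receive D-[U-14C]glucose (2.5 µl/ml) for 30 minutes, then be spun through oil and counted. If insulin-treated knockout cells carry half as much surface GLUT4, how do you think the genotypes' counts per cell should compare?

I'll follow the label from the buffer. With no unlabelled glucose, a typical stock at this dilution gives roughly micromolar glucose, far below GLUT4's millimolar Km. Hexokinase should readily keep pace, so entry limits uptake and scales with surface transporter number.

Inside, this glucose is metabolised. Carbon in lipid, glycogen and intermediates stays with the cells, while carbon dioxide and exported lactate escape counting. Could that hide the difference? The knockout would have to retain twice as large a fraction to erase it. At tracer concentrations, adipocytes retain much of the label, especially as lipid, and I have no reason to expect such a large shift. The loss should lower both counts while mostly preserving their ratio.

On spinning, intact adipocytes float above the oil and leave the medium below, so I would count the whole top cell layer, lipid included. Trapped medium and GLUT1 uptake add a floor, but it should be small beside insulin-stimulated uptake, and a cytochalasin B blank removes the trapped component.

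Finally, 7.5% suspensions match cell volume, so different cell sizes mean different cell numbers. The per-cell calculation needs each preparation's own count or size distribution.

I expect insulin-treated knockout cells to give about half the wild-type counts per cell, perhaps slightly more because of GLUT4-independent uptake, assuming the halving of surface GLUT4 is per cell. Basal counts should be lower in both and need not differ between genotypes.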